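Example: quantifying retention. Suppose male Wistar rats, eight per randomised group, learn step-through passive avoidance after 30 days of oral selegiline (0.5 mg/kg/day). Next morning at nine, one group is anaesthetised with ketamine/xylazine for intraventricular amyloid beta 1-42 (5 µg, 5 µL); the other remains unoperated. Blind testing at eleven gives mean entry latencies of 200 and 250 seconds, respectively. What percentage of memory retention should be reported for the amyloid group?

The tempting calculation is 200/250, or 80%. It assumes that both groups are equally able to walk into the dark compartment, so that waiting reflects memory of the shock.

The timing strains that assumption. Ketamine/xylazine gives roughly 30 to 90 minutes of surgical anaesthesia in rats, and sedation, ataxia and hypothermia can persist for several hours. Testing comes at most 120 minutes after induction, and sooner for rats operated on later in the session. The amyloid group will therefore be barely recovered, and some animals may not be walking normally. Untrained rats typically cross within roughly 10 to 30 seconds, whereas a sedated rat could sit for minutes while remembering nothing. That effect could easily exceed the 50-second difference. Residual ketamine and surgical stress can also impair retrieval and shorten latency, so no correction of known size or direction is available.

The amyloid has had the same two hours to act. Five micrograms is about 1 nmol, giving a few micromolar if mixed through roughly 300 µL of cerebrospinal fluid. Acute synaptic effects are possible, but the inflammation and degeneration usually sought in this model develop over days to weeks. Any early effect is inseparable from that of anaesthesia and surgery, which the controls never received.

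Selegiline could alter activity too, but both groups received the same low dose, so it is an unlikely source of the difference.

No percentage of memory retention should be reported. The data show only that latency in freshly operated rats was 80% of that in unoperated rats. Measuring retention requires vehicle-injected controls given identical anaesthesia, about a week of recovery before training and testing, and confirmation of comparable locomotion and training latencies. If the question concerns acute effects on retrieval, cannulae should be implanted beforehand and amyloid or vehicle infused into awake animals.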